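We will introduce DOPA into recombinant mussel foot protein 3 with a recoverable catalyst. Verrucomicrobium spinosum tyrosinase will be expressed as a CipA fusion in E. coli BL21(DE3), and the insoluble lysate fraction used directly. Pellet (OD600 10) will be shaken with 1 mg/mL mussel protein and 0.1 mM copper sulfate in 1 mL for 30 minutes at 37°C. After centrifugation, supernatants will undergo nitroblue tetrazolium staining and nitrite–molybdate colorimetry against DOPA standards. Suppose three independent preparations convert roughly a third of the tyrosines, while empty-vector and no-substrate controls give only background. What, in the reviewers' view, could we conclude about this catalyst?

I start with what the assays respond to. Nitroblue tetrazolium detects redox cycling by catechols and quinones, while nitrite–molybdate colour reports catechols much more selectively. Unmodified tyrosine gives essentially neither response. With roughly 1.5 mM tyrosine residues in the reaction, one-third conversion means about 0.5 mM DOPA, a substantial signal.

Could something else supply that colour? The crude pellet brings bacterial material, and the fusion might oxidise itself or host proteins. But those products should appear without substrate, while copper-driven oxidation of the mussel protein should appear with empty vector. Both controls are blank, as the complete reaction would also be if the enzyme were inactive.

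That also answers my concern that packing into CipA inclusions might misfold the tyrosinase or exclude a protein substrate. Some molecules may well be inactive or buried, but enough are accessible to achieve this conversion in 30 minutes. Any penalty affects efficiency relative to soluble enzyme, which has not been measured.

I can also see ways to lose signal. DOPA may oxidise onward to quinone, and this adhesive protein may leave with the pellet. Both would tend to understate total modification and could not create a false positive.

I would expect reviewers to accept that the insoluble CipA–tyrosinase preparation is active and reproducibly converts about a third of the mussel protein's tyrosines to DOPA, as estimated in the supernatant, without enzyme purification. Amino acid analysis would refine that figure. The pellet can be separated by centrifugation, but calling it reusable requires showing that it retains activity with fresh substrate.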